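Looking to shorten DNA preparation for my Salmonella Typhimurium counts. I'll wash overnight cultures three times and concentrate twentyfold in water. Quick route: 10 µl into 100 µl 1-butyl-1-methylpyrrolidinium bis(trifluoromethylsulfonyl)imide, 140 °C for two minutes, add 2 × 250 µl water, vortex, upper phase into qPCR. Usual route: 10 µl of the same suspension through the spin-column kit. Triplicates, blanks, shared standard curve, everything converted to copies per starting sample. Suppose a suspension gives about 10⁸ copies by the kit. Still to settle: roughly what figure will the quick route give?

The obvious expectation is about 10⁸ copies again. Both routes start with the same number of cells, and two minutes at 140 °C in ionic liquid should readily open a Gram-negative organism like Salmonella while leaving a short qPCR target amplifiable.

The count would come out low if much of the released DNA stayed in the ionic liquid, since only the water is assayed. For even a twofold loss, with 100 µl against 500 µl, DNA would have to be about five times as concentrated in the ionic liquid as in the water. That is implausible here. DNA is a heavily hydrated polyanion, and this salt is hydrophobic, with a weakly coordinating anion, so partitioning should strongly favour water. The ionic liquid is also denser, roughly 1.4 g/ml, so the upper phase is the right one to sample.

The straightforward expectation holds. The quick route should give roughly 10⁸ copies per starting sample, or about 2 × 10⁵ per µl of upper phase, possibly a little above the kit because there are no column losses.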